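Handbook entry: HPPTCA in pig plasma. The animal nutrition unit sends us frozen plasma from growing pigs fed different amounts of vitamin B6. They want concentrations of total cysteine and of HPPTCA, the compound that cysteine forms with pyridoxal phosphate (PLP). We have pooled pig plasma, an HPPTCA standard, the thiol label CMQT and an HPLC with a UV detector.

Give every sample and calibrator five hours at room temperature after adding acid. Free thiols label within minutes, but HPPTCA reacts with leftover CMQT only slowly, after acidification, probably as its ring opens. Prompt injection misses most of it.

1. Spike pooled pig plasma with 1–100 µM HPPTCA for calibration. The unlabelled stock is unstable, so keep it dark at 4 °C for four hours at most.
2. Combine 50 µL plasma, 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Allow 15 minutes to reduce disulfides.
3. Add 10 µL of 0.1 M CMQT and allow five minutes to label free thiols.
4. Add 10 µL of 3 M perchloric acid and **leave for five hours at room temperature**. Do not chill, neutralize or remove CMQT, since the reaction is continuing. Cysteine barely changes and cannot signal completion.
5. Pellet the protein at 12,000 × g for ten minutes at 4 °C. Supernatants can wait at room temperature because the derivative lasts at least 48 hours.
6. Run on C18 with 0.1 M trichloroacetic acid (pH 1.7) and 11–40% acetonitrile over eight minutes, detecting at 355 nm. HPPTCA precedes the aminothiols.
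7. Calibrate by peak height, subtracting the pool's own signal. Percentage recovery is 100 × (spiked result − unspiked result) / added concentration.
8. Check identity. Cysteine, cystine and PLP should each give nothing at that position, while pretreating ultrafiltrate with sodium hydroxide should remove the peak and raise cysteine.

The timing comes from one laboratory. Before the first pig batch, locate the plateau by injecting one preparation hourly and again next day. Repeat whenever temperature, acidity or reagent excess changes. Avoid treating reported plasma levels of roughly 20–65 µM as targets, since they exceed PLP about a thousandfold and await independent confirmation.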